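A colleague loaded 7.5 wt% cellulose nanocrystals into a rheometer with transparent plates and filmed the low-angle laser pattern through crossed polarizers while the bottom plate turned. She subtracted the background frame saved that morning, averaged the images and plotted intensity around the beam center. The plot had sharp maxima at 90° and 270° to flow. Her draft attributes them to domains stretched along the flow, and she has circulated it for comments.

Record empty-cell images at several bottom-plate rotations, using the run's optical and camera settings, before keeping this assignment. The fixture or optics can create these maxima despite crossed polarizers. The morning background sampled just one patch of glass, so subtracting it cannot remove streaks arising elsewhere on the plate. If the empty cell shows streaks, clean it and repeat, then replot with any persistent artifact sectors treated as missing in all frames. The domain interpretation becomes reasonable if all blanks are clear and the maxima follow shear reproducibly after cleaning and reloading.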